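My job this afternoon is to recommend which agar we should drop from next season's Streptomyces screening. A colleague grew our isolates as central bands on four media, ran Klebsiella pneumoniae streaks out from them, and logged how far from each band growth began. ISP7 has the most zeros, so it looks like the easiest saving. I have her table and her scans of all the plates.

Before dropping ISP7, I need to know what those zeros mean. On that agar, Klebsiella can thrive beside an active producer yet disappear farther away, so her measurement could make a useful medium look unproductive. I'll compare each full streak with a matching producer-free control, measure affected stretches as end minus start, and total bare and thinned lengths separately. If controls are absent or uneven, I'll repeat using evenly swabbed 0.5 McFarland inoculum. Only streaks matching their controls throughout will count as negatives when I compare the media.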